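A vaccine researcher would naturally assume that stored rabbit antibodies make a fair comparator if assayed beside the new ones. Yet an identical vaccine can yield antibodies of different potency in different batches of rabbits, for unknown reasons. Anything shared by a whole batch escapes error bars calculated within it.

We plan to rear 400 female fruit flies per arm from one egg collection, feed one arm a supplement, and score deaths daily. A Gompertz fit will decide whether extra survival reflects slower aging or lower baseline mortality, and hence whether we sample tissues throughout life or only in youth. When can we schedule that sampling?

Our egg collection corresponds to the batch of rabbits, so its intervals may be too confident. We could commit to the wrong sampling ages. Concurrent controls rescue the vaccine comparison, but we already have them. In mice, the division of a benefit between slope and baseline can change sharply between cohorts, even when highly significant and when the hazard ratio repeats. Suspect the same in flies, and schedule as follows.

1. Report the first cohort's survival curves and Cox hazard ratio, without classifying the supplement.
2. Rear an independent cohort with its own controls.
3. Fit each separately, starting the clock at treatment onset.
4. Fix the sampling ages only if the parameter changes recur in direction and size.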